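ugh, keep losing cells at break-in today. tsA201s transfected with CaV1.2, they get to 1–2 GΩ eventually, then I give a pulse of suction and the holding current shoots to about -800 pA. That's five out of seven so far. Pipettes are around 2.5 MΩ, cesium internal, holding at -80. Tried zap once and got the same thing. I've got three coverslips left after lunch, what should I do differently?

My best bet is that the seals are marginal and tear at break-in. Reaching only 1 to 2 GΩ "eventually" suggests fragile cells or a poor contact, which would also explain why zap did no better. At -80 mV, -800 pA means about 100 MΩ, and CaV1.2 should be closed there. To confirm it's leak, step to 0 mV, where it should nearly vanish.

For the next coverslip, pull slightly smaller pipettes, around 3 to 4 MΩ, and fire-polish them if you can. Use a fresh, filtered aliquot of internal. Choose smooth, isolated cells with modest fluorescence if you have a marker, since the brightest are often the sickest. Keep light positive pressure until you see a dimple, release it, and apply minimal suction while moving to -60 mV. Move on if there's no gigaseal within a minute or two. Otherwise, let it settle for 30 to 60 seconds, then ramp the suction gently with a 1 mL syringe and release the instant the capacitive transients appear. If it's only slightly leaky, give it a minute, as some tighten up.

Over lunch, check the osmolality of both solutions, especially if either is new. You want the internal about 10 to 20 mOsm below the bath, and cells that swell or shrink point to a mismatch. Also watch a pipette tip under high magnification while you apply suction. If it moves, tighten the holder cap and secure the tubing, because that jerk alone can tear a seal.

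If the first coverslip still fails, try a few untransfected cells, if you have any. Clean break-ins there point to the transfection, so use less DNA next time, while failures point to the solutions or rig. If you normally seal in barium, try sealing and breaking in with 2 mM calcium Tyrode's, then switching. Leave the spare coverslips in the incubator until needed, and give each only 30 to 45 minutes on the rig.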